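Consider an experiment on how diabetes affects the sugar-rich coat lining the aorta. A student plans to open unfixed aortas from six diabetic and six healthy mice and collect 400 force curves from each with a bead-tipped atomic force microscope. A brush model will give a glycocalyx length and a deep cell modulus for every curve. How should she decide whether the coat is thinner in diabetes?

She should first plot log deep modulus against log length, because excised aorta can be patchy. Covered sites fit as long and soft, depleted sites as short and roughly five times stiffer, so averaging makes lost coverage resemble thinning. The favoured explanation for the short lengths is cell stiffening with depth mistaken for a brush, with a thin or flattened coat a possible contributor. If two clusters appear, and hyaluronidase moves a paired sample's curves into the stiff one without much moving either center, she should try classifying curves, comparing coverage separately and length only on covered sites.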